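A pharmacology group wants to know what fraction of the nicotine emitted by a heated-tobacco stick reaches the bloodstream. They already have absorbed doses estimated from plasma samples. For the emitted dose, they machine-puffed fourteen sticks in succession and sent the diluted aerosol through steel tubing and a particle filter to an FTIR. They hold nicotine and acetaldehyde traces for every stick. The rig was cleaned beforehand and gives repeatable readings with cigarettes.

**Which sticks should supply the denominator?**

Use the earliest, often three or four. For each stick, subtract acetaldehyde's peak time from nicotine's. Keep sticks from the first onward, stopping before that lag grows or the yield falls. Integrate each background-corrected nicotine mass concentration over time, tail included, multiply by total diluted flow at the same temperature and pressure, and average.

**Why would a steady stretch of later sticks give the wrong fraction?**

Condensate building up in the tubing and filter can absorb nicotine and release it slowly, so successive peaks come smaller and later. Readings may level off while nicotine is still being lost. Since the fraction is absorbed dose divided by emitted dose, a low denominator inflates it. Cigarettes may show no such delay, so their repeatability offers no protection.

**How can the group confirm its choice?**

Evidence for this drift is limited, so they should see whether cleaning and a new filter restore the original size and timing. They should also compare with pad collection and chromatography, because even an unused filter can catch nicotine carried in droplets.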